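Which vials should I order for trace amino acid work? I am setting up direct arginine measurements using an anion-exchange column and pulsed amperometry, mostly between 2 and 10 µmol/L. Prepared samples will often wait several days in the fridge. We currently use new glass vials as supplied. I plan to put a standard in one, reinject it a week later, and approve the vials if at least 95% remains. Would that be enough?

No, because that test passes vials that add signal. Unwashed glass gives a peak that merges with arginine's early peak and can outweigh any adsorption.

Order polypropylene, and test each vial type with pure water, both immediately and after your longest wait. Convert any peak at arginine's position into a concentration. Dividing it by your sample concentration gives the approximate fractional error.

Glass may contribute about half a micromole per liter initially and several times that after a week. Those estimates rest on little data, so trust your own blanks.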